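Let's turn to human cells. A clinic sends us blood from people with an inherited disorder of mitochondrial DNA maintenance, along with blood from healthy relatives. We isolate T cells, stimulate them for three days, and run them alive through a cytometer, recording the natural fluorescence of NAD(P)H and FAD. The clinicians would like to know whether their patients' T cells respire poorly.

You probably expect NADH to back up, pulling down the optical redox ratio, FAD/(NAD(P)H+FAD). Minutes after an inhibitor, you would be right. But these cells have lived with their defect. In mouse B cells, faulty mitochondrial DNA replication can erase nearly all the NAD(P)H increase that comes with activation, so the poorer respirers have the higher ratio. That evidence is thin, other laboratories get mixed results, and human T cells could go either way. You have to find out in your own samples.

Begin with resting and stimulated cells from every donor, matched by surface markers. That tells you whether NAD(P)H ever rose. Give aliquots 45 to 60 minutes in medium with glucose or without it, since fuel can alter the difference, and keep the temperature steady.

Illuminate at 355 nanometers. Collect NAD(P)H through a 450/50 filter and FAD through a 560/40, making sure your antibodies disturb neither. Compute the ratio from medians, and show both signals.

Now for the step that matters most. Take a baseline, add oligomycin, titrated around 10 micromolar, and keep reading until the signal settles. You are imposing an acute block yourself. Cells that were respiring accumulate NAD(P)H, while cells with little respiration to lose hardly change. If you see a high ratio and a flat response, suspect a defect.

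Next add roughly 5 micromolar FCCP, which should bring the healthy cells' signal back down. If you finish with rotenone and antimycin A, 1 micromolar each, read several times, because defective cells can briefly overshoot. In a separate starved tube, add 10 millimolar glucose. NAD(P)H going up and the ratio going down tell you that the cells can still use sugar.

Finally, measure oxygen consumption before answering the clinic, because the ratio alone cannot rank donors. And leave claims about pool size, or NADH versus NADPH, to biochemical assays. Brightness cannot settle either.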